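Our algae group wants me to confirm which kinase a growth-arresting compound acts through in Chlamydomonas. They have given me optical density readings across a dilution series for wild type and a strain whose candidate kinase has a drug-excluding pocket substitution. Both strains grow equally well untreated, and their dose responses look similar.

Writing "off-target" now could discard the true target. The substitution might halve activity while another kinase sustains growth, and if our compound hits that helper, resistance could vanish.

I will compare the enzymes' drug-free phosphorylation of a separate substrate, per unit protein. Then I will plate a selective helper inhibitor and a helper-sparing target inhibitor that the mutant resists. Hypersensitivity to only the former would suggest compensation, without proving our target. The precedent is slim, so I will check whether restoring activity removes that hypersensitivity.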